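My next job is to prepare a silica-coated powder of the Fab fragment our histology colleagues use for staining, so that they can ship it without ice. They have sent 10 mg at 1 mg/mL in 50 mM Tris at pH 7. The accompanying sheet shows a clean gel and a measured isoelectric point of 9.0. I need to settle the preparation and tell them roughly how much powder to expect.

Growing silica is anionic, and basic proteins are generally captured well by it in Tris. I would expect possible trouble from an acidic or near-neutral protein, which can go straight through the filter, and I would start that in glycine at pH 7.4. This fragment measures 9.0, so it can stay in the buffer it came in.

As always, I'll try 1 mL first, alongside a buffer blank. I'll mix in prehydrolysed tetraethyl orthosilicate at 1:50, leave it an hour, spin at 14,500 × g and rinse with water. Subtracting the protein in both liquids from my starting milligram will tell me how much I caught.

If that looks good, I'll treat the remainder the same way, collect it on a 0.7 μm glass-fibre filter, check the filtrate for protein, wash, and allow 24–48 hours for drying. At roughly 2.5–3.5 mg of powder per milligram of protein, the remaining 9 mg should make about 20–30 mg. Before anything ships, I'll want to see that a released sample still stains properly.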